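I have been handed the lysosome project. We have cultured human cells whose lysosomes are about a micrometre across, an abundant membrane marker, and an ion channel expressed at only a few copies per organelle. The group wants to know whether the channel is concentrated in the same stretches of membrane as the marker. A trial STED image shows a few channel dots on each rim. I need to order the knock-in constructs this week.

Those dots give me a location, but probably no usable intensity profile. Only some tags take up dye, and STED samples few molecules per spot, so chance detection would drag Pearson's r towards zero. I will give the marker HaloTag, which usually labels more densely than SNAP, and trace its outline by STED. The channel gets GFP, recorded confocally first. I will correlate both intensities along that outline, accepting confocal resolution. This choice rests on observed signal quality, so I will check that my dimmest cells give reproducible GFP profiles.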